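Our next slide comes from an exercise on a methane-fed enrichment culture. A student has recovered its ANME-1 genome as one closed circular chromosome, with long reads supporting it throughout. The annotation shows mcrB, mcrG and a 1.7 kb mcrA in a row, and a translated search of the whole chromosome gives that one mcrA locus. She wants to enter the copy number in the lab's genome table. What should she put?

She should put one. Let us see why she can be so direct, since ANME-1 sometimes does hide a copy from us.

That happens in fragmented assemblies. You see a solitary mcrA of around 1.4 kb, typically between integrases of the XerC/XerD family, and you find mcrB and mcrG somewhere else, near the end of a contig. The short gene can be an extra, truncated version. The operon's own mcrA has been cut off by the assembly, and the software has skipped what remains. In that situation, you would inspect the short gene's surroundings and search the raw bases beyond mcrG before counting anything.

Now look at what our student has. Her chromosome is closed, so there are no contig ends at which a gene could be cut off. Her mcrA has the expected length and the expected neighbors. Her search also covered the DNA itself, so it did not depend on the gene caller. She records a single mcrA in an intact mcrBGA operon and moves on.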